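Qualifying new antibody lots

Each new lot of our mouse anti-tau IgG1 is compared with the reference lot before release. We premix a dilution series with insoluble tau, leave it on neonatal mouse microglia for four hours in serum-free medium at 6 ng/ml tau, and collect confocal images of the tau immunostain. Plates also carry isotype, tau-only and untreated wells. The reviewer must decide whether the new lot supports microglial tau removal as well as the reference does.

1. Verify that detection used a non-mouse antibody to a distant epitope, so that bound test antibody is unlikely to interfere.
2. Record S, the tau spot area above background per viable cell, so that cell loss cannot pass for clearance.
3. Compare lots by 1 − S(lot)/S(isotype), calculated within each of three preparations across doses. Higher scores are better. Staining is what remains after digestion, and an active lot can leave about half the isotype signal by engaging Fcγ receptors.
4. Investigate any lot that is brighter than the reference. Complexes with poor receptor engagement apparently keep entering while clearance lags, reaching around twice the isotype signal. A defective lot could therefore look like an improvement.
5. Confirm lowering with anti-CD16/CD32, started 1.5 hours early and titrated up to about 3 µg/ml. Tau should rebound. If it does not, investigate masking or blocked uptake.
6. Titrate chloroquine from one hour beforehand, with and without antibody. Rescue supports lysosomal involvement, although it also reflects basal degradation.
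7. Recheck the direction after changing cells, isotype, tau dose or detection, because these expectations rest on few antibodies.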